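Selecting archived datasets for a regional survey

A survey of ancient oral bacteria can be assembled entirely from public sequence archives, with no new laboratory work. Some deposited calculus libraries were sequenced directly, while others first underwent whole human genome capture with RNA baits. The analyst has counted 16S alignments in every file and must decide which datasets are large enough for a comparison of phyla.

Base inclusion on reads assigned to OTUs. A single cutoff for 16S alignments flatters captured libraries, which may deliver only half as many assignments per alignment, despite normal 16S proportions, less than 1% human DNA, and longer human fragments. When shortlisting, require about twice as many alignments from captured files. Then process everything identically and rarefy to a common assigned count, at which phylum profiles should be comparable. The twofold allowance is not established across protocols, so test it wherever a library was deposited in both forms.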